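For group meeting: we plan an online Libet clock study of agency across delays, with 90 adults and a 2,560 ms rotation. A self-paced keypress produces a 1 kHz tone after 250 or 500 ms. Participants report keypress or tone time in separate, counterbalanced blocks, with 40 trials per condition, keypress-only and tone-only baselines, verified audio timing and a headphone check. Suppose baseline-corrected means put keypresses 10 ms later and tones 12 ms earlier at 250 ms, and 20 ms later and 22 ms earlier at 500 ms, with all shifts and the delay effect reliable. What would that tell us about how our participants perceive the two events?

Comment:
We would be tempted to call this intentional binding, with keypress and tone drawn toward each other in perception, more strongly at the longer delay. Before we say so, let's consider what else could put those numbers in our averages. Audio lag is an obvious online concern, but we have verified timing, and a constant lag would subtract out against the tone-only baseline. A steady bias in reading the clock cancels similarly, while counterbalancing makes practice an unlikely source of the delay effect.

The proportions are harder to set aside. Our keypress shifts are 4% of the delay in both conditions, and our tone shifts are between 4% and 5%. Suppose people perceive both events without any attraction, but report the wrong one on about one trial in twenty-five. Each slip moves a keypress report later, or a tone report earlier, by the whole delay. Averaging gives 10 ms at 250 and 20 ms at 500, in both directions, which is almost exactly our result.

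Separate blocks should reduce such confusion, but we would need only one or two slips per forty trials, or about four of our ninety people following the wrong instruction. Baselines cannot remove it, because they contain just one event to report. Nor does statistical reliability help, since these errors always point toward the other event. Real attraction could grow with delay, so the arithmetic establishes a serious risk without proving that mistakes are responsible.

Fortunately, the accounts predict different distributions in data we will already have. Perceptual attraction should move the main cluster of responses. Swaps should leave it at baseline and add a small cluster at the other event, about seventy degrees around the clock at 500 ms.

We will therefore preregister a trial-level mixture analysis, letting swap rates vary by participant, and claim binding only if the main cluster still shifts. We can be quite sure that these means alone would not establish any change in perceived timing.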